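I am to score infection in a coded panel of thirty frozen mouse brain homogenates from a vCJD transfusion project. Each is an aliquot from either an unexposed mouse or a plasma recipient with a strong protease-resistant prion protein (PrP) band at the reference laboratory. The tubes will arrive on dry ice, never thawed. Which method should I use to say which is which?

Degradation would be anyone's first thought, but the aliquots will have stayed frozen throughout.

What makes me pause is sorting plasma recipients with a single test. A detector tuned to one form calls the others negative, and mice given vCJD plasma can have deposits only in the spinal cord, or disease with no detectable abnormal PrP. In an unselected cohort, a brain blot would miss both.

That error needs such animals to be in the set, though. Every exposed mouse in my panel was included with a strong band in this very homogenate, so there is no other form to overlook.

I'll run ordinary proteinase K western blots with the usual control lanes, record my calls, and then break the code.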